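When a protein pocket stays shut in a simulation full of aromatic probe molecules, a hasty reader calls it rigid. But concentrated probes can stack together, leaving few free to open it. In general, a weak response at high loading may originate in the probe itself.

Exercise.

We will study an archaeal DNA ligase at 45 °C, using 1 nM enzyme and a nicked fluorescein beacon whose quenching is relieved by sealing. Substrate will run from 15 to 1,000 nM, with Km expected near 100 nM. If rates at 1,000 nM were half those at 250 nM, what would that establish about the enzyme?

Solution. The surprising value would come from the most concentrated probe, where self-interaction has most opportunity to weaken a response. The beacon stands where the aromatic molecules stood, and an inhibited ligase could be as illusory as a rigid pocket, though stacking isn't established here.

Nothing about inhibition follows yet. One TAMRA/DABCYL beacon responds late above about 300 nM despite apparently normal ligation, so this beacon may also have a ceiling. Look for delayed rises in the raw traces, and concentrate the series at about 10–225 nM, going lower if lags appear there. Measure early product formation across the full range by gel, using labelled substrate without quencher. If the readout is responsible, gel rates should level off without falling.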